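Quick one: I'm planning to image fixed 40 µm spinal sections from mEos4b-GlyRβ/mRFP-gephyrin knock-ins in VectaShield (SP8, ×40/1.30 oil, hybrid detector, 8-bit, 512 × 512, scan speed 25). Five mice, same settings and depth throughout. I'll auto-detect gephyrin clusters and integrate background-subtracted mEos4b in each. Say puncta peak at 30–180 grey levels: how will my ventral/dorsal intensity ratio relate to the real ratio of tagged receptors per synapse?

The measured ratio equals the real one if each tagged receptor contributes the same average signal in both regions. Shared factors, including laser power, fluorophore maturation and any dimming by the mountant, cancel at matched settings and depth.

The main way this could fail is a nonlinear response that compresses bright synapses. Peaks of 30–180 lie below the 8-bit ceiling of 255, and rounding by half a grey level is under 2% even for the dimmest peak. A hybrid detector can also miss photons at high count rates. However, 512 pixels at 25 lines per second gives a dwell time of tens of microseconds. At roughly one photon per grey level, the brightest pixels receive several million counts per second, whereas substantial losses require tens of millions or more. The exact conversion depends on detector mode and gain, but compression is likely to be a few percent at most. Turning a true ratio of 2 into 1.5 would require a 25% selective loss. Self-quenching is also unlikely to supply that, since the protein barrels keep the chromophores apart.

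A second consideration is whether small clusters are captured as reliably as large ones. Without zoom, pixels would be roughly 0.6 µm wide, so the zoom should give about 0.1 µm pixels. Detection on gephyrin avoids selecting directly on mEos4b brightness, and integration accommodates differences in synapse area. Missing a few faint clusters would slightly raise the dimmer region's mean, but a large bias would require losing a substantial share of them.

The ventral/dorsal intensity ratio should therefore closely approximate the real ratio of tagged receptors per detected synapse. A true twofold difference should read as about twofold, with no linearity correction. Calibration would be needed only for absolute receptor numbers.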